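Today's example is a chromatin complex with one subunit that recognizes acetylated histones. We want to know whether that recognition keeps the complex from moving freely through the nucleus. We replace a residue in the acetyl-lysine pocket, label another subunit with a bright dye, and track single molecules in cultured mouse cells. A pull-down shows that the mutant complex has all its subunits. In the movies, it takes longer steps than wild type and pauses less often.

Before you credit the pocket, ask what else that residue might affect. Nuclear mobility largely reflects contacts with slow partners, and a complex can assemble perfectly while losing one of them. Influenza polymerase illustrates this. Its cap-pocket mutant PB2 F363A forms trimers but associates poorly with RNA polymerase II and moves roughly four times faster. F404A, in the same pocket, keeps both that association and normal mobility.

So purify your wild-type and mutant complexes through an unchanged subunit. Blot for their endogenous partners, divide each signal by the amount of complex recovered, and compare across replicates. Track a mutant that preserves those contacts, and add an independent one if you can afford it.

You must also measure acetyl-lysine binding directly in your own construct. Reputation is unreliable, and labs disagree on whether F404A even loses cap-dependent activity. Only after verifying the defect can you read normal movement as evidence that the pocket probably contributes little. If two verified mutants disagree, suspect an additional defect in the one whose movement changed.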